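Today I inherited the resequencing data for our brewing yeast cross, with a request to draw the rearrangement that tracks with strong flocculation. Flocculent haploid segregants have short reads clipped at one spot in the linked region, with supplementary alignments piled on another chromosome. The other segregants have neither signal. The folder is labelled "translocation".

I can't draw that yet. If these strains carry DNA our reference lacks, its reads could stick to a small repeat on an untouched chromosome, always clipping where the match runs out. That would track flocculation perfectly too. I need long-range PCR across both spots in both classes of segregant, with generous extension times, followed by long-read sequencing. If extra DNA turns up, I'll splice it into the reference at its flanks and remap, checking that both piles go. Meanwhile, I'll say only that associated clipped reads map to these places.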